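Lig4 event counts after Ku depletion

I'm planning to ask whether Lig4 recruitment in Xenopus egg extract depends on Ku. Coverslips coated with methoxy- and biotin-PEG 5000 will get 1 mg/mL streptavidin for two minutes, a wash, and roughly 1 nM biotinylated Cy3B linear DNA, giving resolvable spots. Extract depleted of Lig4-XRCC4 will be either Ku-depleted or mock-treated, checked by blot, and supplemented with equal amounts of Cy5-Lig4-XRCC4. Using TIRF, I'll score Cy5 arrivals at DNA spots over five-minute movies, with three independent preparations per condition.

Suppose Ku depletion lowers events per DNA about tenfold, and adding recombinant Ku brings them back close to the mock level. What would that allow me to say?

The first alternative I'd consider is that Ku depletion removes another necessary factor or damages the extract. Your add-back answers that well, since recombinant Ku alone would hardly restore events to near the mock level if something else explained the drop. Adding equal Cy5-Lig4-XRCC4 afterwards also removes ligase co-depletion as an explanation.

Ku protects ends too, so its absence could reduce binding by allowing the DNA to degrade. To explain a tenfold fall, though, roughly nine-tenths of the ends would have to become unusable very early in the movie. That is unlikely if you image promptly after adding extract, as resection generally develops over minutes to tens of minutes. Background Cy5 sticking should be similar across conditions and would, if anything, make the dependence look weaker.

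You could say that efficient recruitment of Lig4-XRCC4 to this DNA in egg extract depends on Ku, with about 90% of detectable arrivals requiring it. That doesn't establish direct contact between Ku and Lig4, or distinguish faster arrival from stabilisation of visits otherwise too brief to see. The remaining tenth could reflect residual Ku, background or Ku-independent binding.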